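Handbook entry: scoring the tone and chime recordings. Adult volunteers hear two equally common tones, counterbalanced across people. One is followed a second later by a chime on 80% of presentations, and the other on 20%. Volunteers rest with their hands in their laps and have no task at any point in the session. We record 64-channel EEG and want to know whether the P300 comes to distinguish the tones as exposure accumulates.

Use the ordinary high-minus-low probability subtraction on all clean trials.

1. Confirm that the session involved no responses. In speeded tasks, informed people may prepare on only some trials, and the cue P300 can follow that preparation. Those tasks call for comparing cues at matched response times, and fast with slow trials within one cue. Our listeners have no response to prepare, so neither comparison applies.
2. Average parieto-occipital voltage 300–600 ms after each tone. This window ends before the chime can contribute.
3. Subtract each volunteer's 20% mean from their 80% mean, separately for early and late blocks, because a learned difference should develop with exposure.
4. Estimate the late-minus-early change with a confidence interval across volunteers, since trials from one person are not independent.
5. Report a reliable change as acquired sensitivity to the tones. A flat result does not prove that nothing was learned.

Findings on this signal differ between laboratories, so check that yours holds under both tone assignments.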